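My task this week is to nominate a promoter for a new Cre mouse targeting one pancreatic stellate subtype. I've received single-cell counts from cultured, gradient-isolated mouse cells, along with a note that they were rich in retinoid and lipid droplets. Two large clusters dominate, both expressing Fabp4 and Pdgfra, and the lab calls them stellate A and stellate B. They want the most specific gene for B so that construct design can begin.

Normally I would drop the immune, epithelial and endothelial clusters and rank B against A, but that assumes everything left is stellate. Mesothelium co-purifies on these gradients, shares Fabp4, Pdgfra and Pdpn, and survives those exclusions. It can amount to something like a third of the cells despite good retinoid readings. If B is mesothelial, we could spend a year building a mouse that labels the organ's lining.

So identity comes first. I'll plot Msln, Upk1b and Gpm6a beside Dpt and Ly6a. Any cluster with Msln and Upk1b but no Dpt gets labelled mesothelial and removed. Krt19 there wouldn't make it ductal, since mesothelium expresses that too. Then I'll recluster the remaining fibroblasts and look for subtype promoters only among those. B may disappear altogether.

Little is established about typical contamination, so I'll ask for a GPM6A and SCA1 co-stain on cultures of the same age. If it shows much mesothelium, our validation cells should be sorted as retinoid-positive, F4/80-negative and SCA1-positive, then stained again.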